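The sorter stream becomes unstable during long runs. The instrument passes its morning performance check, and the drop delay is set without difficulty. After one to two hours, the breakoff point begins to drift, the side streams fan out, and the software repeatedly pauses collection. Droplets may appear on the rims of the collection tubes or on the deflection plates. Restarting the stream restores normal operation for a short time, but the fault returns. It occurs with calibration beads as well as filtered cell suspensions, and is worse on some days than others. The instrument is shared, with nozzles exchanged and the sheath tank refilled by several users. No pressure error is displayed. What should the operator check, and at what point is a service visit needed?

The likeliest cause is air entering or accumulating in the sheath path, often from a poorly sealed nozzle or an air pocket in the filter. This fits the temporary recovery after restarting and need not trigger a pressure error. Failure with beads largely excludes the samples.

Check the following in order, with the plate voltage off before cleaning.

1. Remove trapped air. Bleed the sheath filter, purge the flow cell, and inspect the tank gasket, connectors and pickup tube. Air that returns after bleeding suggests a leak or outgassing.
2. Inspect the nozzle and seal. Sonicate the nozzle for about a minute in clean water if the manufacturer permits, and reseat it. Swapping in a known good nozzle and seal is the quickest test.
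3. Stabilise the temperature. Cold sheath releases gas and changes viscosity as it warms, so fill the tank the evening before. Run the stream for 30 to 60 minutes before setup, and check for draughts or room warming.
4. Clean and dry the plates and sort block. Wet salt deposits cause fanning, although they do not explain breakoff drift. Confirm that the stream hits the centre of the waste catcher and drains freely.
5. Look for a restriction. Replace an overdue sheath filter, and decontaminate the fluidics if there is debris or growth.

Then run beads for at least two hours, logging pressure, drop drive amplitude, breakoff position and room temperature every 15 minutes. Sudden jumps suggest bubbles or debris, while steady drift suggests temperature or pressure. A log of refills and nozzle changes may explain the bad days.

Book service if the fault persists with a good nozzle, a bled filter and equilibrated sheath, since the regulator, drop drive or flow cell may be failing. Stop and call immediately for internal leaks, unstable pressure or arcing with dry plates. Until it is fixed, repeat the drop delay after every restart and change collection tubes, because stray droplets compromise purity.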